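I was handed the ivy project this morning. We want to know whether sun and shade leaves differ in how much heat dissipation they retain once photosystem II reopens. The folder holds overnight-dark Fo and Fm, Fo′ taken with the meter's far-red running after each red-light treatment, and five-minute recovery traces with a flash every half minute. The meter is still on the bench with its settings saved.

My answer will rest on a tiny difference between Fo and Fo′, and only one of them was read with far-red running. If that lamp nudges the measuring beam upward, I will mistake extra excitation for weak quenching.

So I need a target that cannot respond biologically. I'll read stable fluorescent plastic with and without far-red, and check a non-fluorescent blank for an offset. The with/without ratio becomes my divisor for every far-red reading. Only then will I subtract photosystem I from all signals and work out (Fo/Fo′ − 1) × Fm/Fo. I don't know ivy's background, so I'll vary it around 30% of Fo and see whether my conclusion survives.

Could a low value simply reflect relaxation during reopening? The flashes let me check, because F′ precedes Fm′ by less than a second. I'll plot Fm/F′ − 1 vertically and Fm/Fm′ − 1 horizontally, dropping anything under actinic light or incompletely reopened. The slope should reproduce my open-to-closed ratio, with an intercept near Fm/Fo − 1. Each leaf gets its own fit, since photoinhibition could shift the shade leaves' intercepts.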